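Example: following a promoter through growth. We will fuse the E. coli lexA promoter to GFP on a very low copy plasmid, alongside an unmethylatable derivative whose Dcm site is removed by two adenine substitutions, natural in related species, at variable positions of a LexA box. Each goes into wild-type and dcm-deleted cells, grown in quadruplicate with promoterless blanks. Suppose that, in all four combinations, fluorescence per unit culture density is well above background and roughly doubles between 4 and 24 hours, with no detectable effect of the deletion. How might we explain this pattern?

I notice first that the rise survives both ways of removing methylation, deleting the enzyme and removing its site. The two adenines could also alter LexA binding, but they sit at variable positions, and the unaltered promoter rises just as much without Dcm. I therefore need a cause common to all four combinations.

What else does the reporter do besides report? Ordinary GFP is very stable, so its level reflects synthesis divided by dilution through growth. At four hours, the cells have recently been dividing quickly, and some of their GFP has yet to mature. As growth slows, dilution falls away, while residual synthesis and maturation continue. Synthesis only has to decline somewhat less than growth does to give a doubling over twenty hours. A modest change in plasmid copies per unit mass could contribute, although so few copies are unlikely to sequester much LexA.

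I also wonder about the medium, the vessel and the optics. Ageing cultures accumulate fluorescent flavins, but promoterless blanks of the same age subtract those, and the signal is well above background. Evaporation concentrates cells and GFP together, so it largely cancels. Poor aeration slows chromophore maturation, which would tend to suppress the late signal. Turbidity does underestimate biomass in dense cultures, and that could inflate the ratio, but explaining the entire rise would require a twofold error. Reading diluted samples would readily check this.

My likeliest explanation is that the promoter remains active and stable GFP accumulates as growth slows, with no detectable contribution from Dcm methylation under these conditions. Some relief of LexA repression in older cultures is possible, but the doubling does not require it. Before claiming stationary-phase induction, I would measure gfp transcript over time and compare a constitutive promoter on the same plasmid.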